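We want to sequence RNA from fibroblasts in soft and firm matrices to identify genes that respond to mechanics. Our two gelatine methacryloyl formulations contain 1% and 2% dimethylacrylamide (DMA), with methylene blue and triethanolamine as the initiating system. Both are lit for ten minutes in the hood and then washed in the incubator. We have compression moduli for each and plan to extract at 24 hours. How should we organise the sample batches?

Change the encapsulation first, or unequal DMA injury could masquerade as mechanosensing. Most DMA may remain unpolymerised at gelation, and incubator washes expose cells to it when it is most harmful.

1. Include both formulations in every batch, with identical cooling times.
2. Photocure at 4 °C.
3. Keep them at 4 °C through two ten-minute washes, using 3 mL per 50 µL gel.
4. Refresh the medium, then warm to 37 °C.
5. Remeasure both moduli, because cooling beforehand makes certain formulations firmer.
6. Confirm comparable day-one viability before sequencing.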